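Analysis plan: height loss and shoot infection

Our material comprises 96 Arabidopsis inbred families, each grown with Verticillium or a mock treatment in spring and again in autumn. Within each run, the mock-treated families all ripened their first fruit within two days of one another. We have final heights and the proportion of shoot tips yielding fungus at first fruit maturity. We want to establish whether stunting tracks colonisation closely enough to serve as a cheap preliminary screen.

Stunting and colonisation can correlate through development time, even with separate QTL, when families mature at different speeds. Slow families may be both more stunted and less colonised, making healthy appearance misleading. That indirect contribution is the product of each trait's correlation with days to maturity. Here maturity spans only two days, leaving practically no developmental variation to link the traits. We will therefore use the ordinary correlation without adjustment.

1. We will express each family's mean inoculated height as a fraction of its mock mean, to allow for inherited stature.
2. We will plot this ratio against colonisation and calculate the correlation, with a 95% interval from resampling families.
3. We will analyse spring and autumn separately and compare family rankings, since stunting can depend on season.
4. We will adopt the screen only if greater height retention accompanies substantially lower colonisation in both runs.

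A weak or inconsistent relationship will be taken at face value, meaning that height is a poor guide in these families and plating must continue.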